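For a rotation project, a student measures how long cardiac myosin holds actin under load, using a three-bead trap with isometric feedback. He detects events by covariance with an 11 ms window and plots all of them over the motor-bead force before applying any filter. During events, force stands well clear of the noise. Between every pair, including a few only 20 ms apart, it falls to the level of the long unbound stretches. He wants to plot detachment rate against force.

Question 1. Should he combine the closely spaced events?

No, he should keep them separate. Force relaxes to baseline in every gap, which shows that myosin really let go. The close pairs are rapid rebindings, and combining them would exaggerate lifetimes and lower the rates.

Question 2. What observation would have called for combining them?

He would need to see a gap that was both under 22 ms, or two windows, and still carrying load. Feedback recordings sometimes show fleeting covariance peaks within a single attachment, and these cut durations short and corrupt force baselines unless the pieces are reunited before filtering. A few of his gaps meet the time condition, but none meets the force condition. His events are also far enough from zero force for that test to be informative.

Question 3. How does he finish the analysis?

He follows the normal procedure. He sets aside events below the 22 ms dead time, averages each remaining event's force without its outer 2 ms on each side, and subtracts the relaxed baseline that follows. Within narrow force bins, assuming exponential lifetimes, he calculates the rate as 1/(average lifetime − 0.022 s).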